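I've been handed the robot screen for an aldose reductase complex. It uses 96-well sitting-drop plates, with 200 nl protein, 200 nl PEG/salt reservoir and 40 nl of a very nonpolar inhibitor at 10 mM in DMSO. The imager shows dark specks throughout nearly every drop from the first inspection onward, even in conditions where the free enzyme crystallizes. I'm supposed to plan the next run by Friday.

Solid in so many different wells makes me suspect something they share. My addition is 40 nl in 440, which asks 9% DMSO to keep 0.9 mM nonpolar compound dissolved. Shrinking a drop doesn't change that ratio. If precipitating inhibitor is blocking growth, another screen will probably fail too, and lowering the dose risks poor occupancy.

I'll replace the solvent first. I need fresh powder at 10 mM in 25% Cremophor EL, 24.5% ethanol and 40% PEG 400 by volume, with 5 mM Tris-HCl pH 8.0. Micelles should help carry the inhibitor once it is diluted, though that explanation is unproven. The manual ratio is 0.2 µl per 2 µl, so my 40 nl stays. I must check that the robot dispenses this thicker liquid properly.

There is little evidence on how widely the recipe works. Each solvent therefore gets complete drops, drops lacking enzyme to reveal insoluble compound, and drops lacking inhibitor to reveal unhappy protein. I'll only call a hit a complex after seeing omit density.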